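Can a model fit well and still mislead? Geneticists date population expansions from peaks in the distribution of DNA differences. A model allowing one expansion, given two peaks, follows the dominant one and can pass its fit test, so sites sharing a history get different dates.

Physiologists calibrate voltage dyes using assumed ion permeabilities. Overstating those for sodium and chloride compresses the calculated voltages, and the dye looks too sensitive despite a smooth fit. In both cases, something imposed distorts something estimated.

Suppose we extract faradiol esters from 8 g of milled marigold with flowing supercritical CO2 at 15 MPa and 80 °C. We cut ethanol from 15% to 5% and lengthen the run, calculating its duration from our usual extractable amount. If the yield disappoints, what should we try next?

This calculation also imposes a quantity, whose error must pass into whatever remains adjustable. With the extractable amount fixed, a lower plateau looks like slower extraction, and extra time is overvalued. Weaker fluid can level off low, although it sometimes nearly catches up. Laboratories differ, so check your material.

1. Collect timed fractions at both ethanol levels, to at least twice the usual duration.
2. Plot cumulative yield per gram against solvent used per gram.
3. Fit each condition's own plateau and rate, extending the weaker run only if its curve keeps rising.
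4. If it flattens low, re-extract the residue with 15% ethanol. Fresh product would show that the flowers were not exhausted.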